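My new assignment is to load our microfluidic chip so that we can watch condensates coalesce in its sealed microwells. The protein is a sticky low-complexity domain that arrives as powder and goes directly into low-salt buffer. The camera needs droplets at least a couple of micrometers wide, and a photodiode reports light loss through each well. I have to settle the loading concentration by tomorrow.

Normally I would load heavily to get big droplets, but with this kind of domain, extra protein can leave them smaller and unable to fuse. They may block less light too, so a weak photodiode signal needn't mean I am near saturation. Dilution could actually enlarge them and cloud the well.

I will double upward from the first concentration showing droplets, hold pH and age constant, and choose by size and visible mergers, expecting a narrow, modest range. The evidence is slim, so I will also dilute one heavy load and watch for growth.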